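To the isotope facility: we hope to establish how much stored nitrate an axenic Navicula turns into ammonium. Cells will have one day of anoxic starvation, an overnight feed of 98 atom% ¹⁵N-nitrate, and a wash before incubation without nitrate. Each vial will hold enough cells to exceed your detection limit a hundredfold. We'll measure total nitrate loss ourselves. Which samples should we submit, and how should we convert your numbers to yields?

Most clients ask about sensitivity, but your cell numbers leave ample margin. Our concern is the conversion from label to total nitrogen. It depends on the enrichment of the pool that actually feeds the reaction, and any internal reserve pulls that below the enrichment supplied.

For you, that pool is the cells' nitrate, which a day's starvation may not clear. It can be as little as half labeled, or thereabouts, after reloading. Using 98% would then halve your yield and make ordinary ammonium look like lost nitrogen.

Along with initial and final product samples, please send at least three time-zero extracts per batch, so that we can measure the store's own ¹⁵N fraction. Prepare them from washed cells by repeated freezing and thawing, measure total nitrate on an aliquot, and correct for adhering water. We will remove nitrite, convert the nitrate to N₂ with cadmium followed by sulfamic acid, and report ¹⁵N-nitrate. Its ratio to your total is the fraction by which to divide the gain in excess ¹⁵N-ammonium before you compare it with nitrate loss.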